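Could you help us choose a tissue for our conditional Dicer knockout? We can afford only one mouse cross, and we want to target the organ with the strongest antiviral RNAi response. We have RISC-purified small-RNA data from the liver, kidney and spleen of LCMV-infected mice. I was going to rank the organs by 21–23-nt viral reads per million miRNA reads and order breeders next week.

Recount before ordering, because your ranking could reflect RNAs that apparently don't need Dicer. These viral 5′-end fragments carry a non-templated G, survive RISC purification and tail from 20 nt into your window.

Realign with soft clipping, measuring full read length. Separate reads starting at a terminus with that extra G, but keep the remaining terminal reads, which include likely siRNAs. Rank the organs with and without the separated reads, as their contribution is uncertain. Favor an organ retaining a peak near 22 nt on both strands. Without one, you have only candidates.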